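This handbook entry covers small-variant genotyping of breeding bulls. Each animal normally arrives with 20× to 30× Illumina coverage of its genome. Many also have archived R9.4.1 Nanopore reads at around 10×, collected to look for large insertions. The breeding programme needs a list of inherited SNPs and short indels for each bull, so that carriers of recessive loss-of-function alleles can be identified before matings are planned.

1. Measure mapped coverage for each platform, because the right inputs depend on both depths.
2. For a typical bull, leave the Nanopore reads out. Their inconsistent repeat lengths muddy good Illumina evidence, even in a model trained on that mixture. Including them can double or triple mistakes, especially among the indels that often disrupt genes.
3. Use both platforms together if Illumina falls below about 15×, since the extra evidence then outweighs its noise.
4. Reconsider joint calling when Nanopore reaches about 20× for a 20× Illumina genome, or 30× for a 30× genome. Expect gains in SNPs and, with 30× of each, in duplicated regions. Illumina alone remains preferable for genome-wide indels.
5. Verify the choice in cattle, because these approximate limits come from human data and reports are mixed. Downsample an animal with trusted genotypes, unused in training, to production depths. Run each platform singly and both jointly, and score each variant type overall and within repeats and duplications.
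6. Approve joint calls only when (1 − joint F1)/(1 − better single-platform F1) is less than one for the required variants. This ratio exposes losses that look trivial in F1 itself.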